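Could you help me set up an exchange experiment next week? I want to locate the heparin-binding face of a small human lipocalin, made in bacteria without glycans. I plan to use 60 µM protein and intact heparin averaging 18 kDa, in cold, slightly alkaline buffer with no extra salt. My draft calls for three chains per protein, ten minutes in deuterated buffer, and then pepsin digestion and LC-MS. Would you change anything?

Yes, reverse the ratio to five proteins per chain, and add a 30-second time point to catch early protection. Under your conditions, a third of your proposed dose can already suppress apparent uptake throughout a protein and leave large gaps in the peptide map.

Multiply protein in µM by chain mass in kDa, then divide by 1000 and by the proteins per chain. That gives about 0.22 mg/mL heparin for 5:1, 0.54 for 2:1 and 1.08 for 1:1.

I expect the sharpest map from the lowest dose, but outcomes differ between groups. Run all three in replicate against heparin-free protein, and inspect both coverage and 30-second uptake.

Also include protein that first meets the same heparin dose in the quench. If heparin is disrupting digestion or detection, that sample will suffer too, and you could try removing it before the pepsin step. If no sample shows protection, verify binding in your labeling buffer by size exclusion, then increase the dose.

Unless 1:1 yields a discrete, well-covered site, build next week's experiment around 5:1.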